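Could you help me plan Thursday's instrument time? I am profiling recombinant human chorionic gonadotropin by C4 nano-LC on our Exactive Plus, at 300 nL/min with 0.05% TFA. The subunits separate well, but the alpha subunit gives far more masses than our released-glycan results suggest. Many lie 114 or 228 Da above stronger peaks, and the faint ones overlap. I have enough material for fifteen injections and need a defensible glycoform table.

Most people would turn up in-source CID, since those spacings suggest noncovalent TFA adducts. On an Exactive Plus, however, you can reach 100 V with the adducts undiminished. All Ion Fragmentation (AIF) acts in the collision cell, where the minimum 10 eV can remove the great majority.

Spend your injections on five triplicates:

1. Run your present method.
2. Add 100 V in-source CID, because evidence against it is sparse and it helps on some systems.
3. Use AIF at 10 eV instead.
4. Change to 0.05% difluoroacetic acid (DFA) without activation. Leave out TFA altogether, because blends still form its adducts.
5. Combine DFA with AIF, which should be cleanest, although the subunits may partly overlap.

For three glycoforms spanning your intensity range, sum the top three isotopes over the top three charge states, chosen afresh for each condition. Compare these with satellites at n × 113.993/z for TFA or n × 96.002/z for DFA (n = 1 to 3, z = charge). Provided AIF adds no sialic acid loss, choose whichever condition consistently yields the most clean glycoforms above 10,000.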